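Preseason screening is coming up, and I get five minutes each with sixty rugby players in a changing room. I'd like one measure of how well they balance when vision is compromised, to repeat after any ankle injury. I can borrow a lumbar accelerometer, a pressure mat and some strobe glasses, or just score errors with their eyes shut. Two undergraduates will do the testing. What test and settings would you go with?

I'd use single-leg stance with eyes closed, measured with the lumbar accelerometer. Eye closure is easy to reproduce months later, and the sensor depends less on your two testers' judgment than error counts do.

- Test barefoot on a hard floor, with hands on hips and the free leg held clear.
- Give one 10-second practice per leg, then record two 20-second trials per leg, alternating sides with about 15 seconds between them. That just fits, allowing for the belt.
- Fix the sensor snugly over L5 and sample at 100 Hz. Correct for tilt, low-pass filter at about 10 Hz, and use horizontal RMS acceleration averaged for each leg.
- Have players resume immediately after a touchdown, and log touchdowns and eye openings as a backup, since they inflate RMS.

Pilot this on five players. If most can't last, shorten trials to 10 seconds for everyone. If the sensor proves fiddly, count errors using Balance Error Scoring System rules and film the trials so one person scores them all. Strobes are better for dynamic tasks, and the mat is only worthwhile if validated for sway.

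Train both students with one script, test before training, and record previous sprains and concussions. Retest ten players a week later, so you know how much change after injury exceeds normal variation.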